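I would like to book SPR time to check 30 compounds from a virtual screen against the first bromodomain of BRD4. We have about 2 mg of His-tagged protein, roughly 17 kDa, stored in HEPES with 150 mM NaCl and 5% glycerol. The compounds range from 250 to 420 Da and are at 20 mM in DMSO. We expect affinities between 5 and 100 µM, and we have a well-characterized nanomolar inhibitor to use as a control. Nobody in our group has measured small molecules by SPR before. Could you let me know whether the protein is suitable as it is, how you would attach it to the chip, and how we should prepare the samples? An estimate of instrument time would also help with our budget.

Your protein should be suitable as it is, provided it is pure and monomeric, and 2 mg is ample. I would capture it on an NTA chip with brief EDC/NHS coupling to prevent drift. Around 2,000 to 3,000 RU gives theoretical maximum responses of 30 to 75 RU. If coupling reduces activity, biotinylated protein on streptavidin is the fallback.

Please bring about 200 µg of protein and 10 to 20 µL of each stock, including the control. Use 20 mM HEPES pH 7.4, 150 mM NaCl, 0.05% Tween 20 and 1% DMSO as running buffer. Avoid higher DMSO levels, because it competes for the acetyllysine pocket.

Dilute stocks 1:100 into DMSO-free buffer to give 200 µM, check for precipitation, then make eight twofold concentrations in running buffer. Match DMSO carefully, since small differences can swamp binding. We would include solvent correction, blanks and a reference surface, and inject your control periodically to track activity. Expect fast kinetics requiring steady-state fits, with the weakest affinities only approximate. Responses well above the theoretical maximum suggest aggregation.

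Budget three instrument days: one for setup and screening at 20 and 100 µM, one for titrating hits, and one for repeats.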